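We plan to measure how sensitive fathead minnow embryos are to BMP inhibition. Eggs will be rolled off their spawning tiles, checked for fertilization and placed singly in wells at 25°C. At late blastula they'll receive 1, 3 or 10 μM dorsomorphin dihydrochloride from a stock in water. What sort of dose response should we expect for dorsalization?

Solvent toxicity, the usual worry, doesn't arise with a stock in water. However, you are equating the concentration around an enclosed specimen with that inside it. If passage inward is slow, susceptible targets go untouched. The enzyme MboI, for example, digests DNA in thin sections of fixed tissue but leaves much uncut in thick ones, possibly for want of penetration.

Here the drug must pass the chorion. I suspect your curve will be shifted towards higher doses, or even flat, making the minnow's cells seem insensitive.

With zebrafish, the advice is to dechorionate before adding this salt: 10 μM from late blastula then dorsalizes moderately, while intact embryos reportedly respond far less, probably because less drug arrives. That rests on a single unquantified account, so test it in your species.

Remove chorions from half of one spawn before dosing. The zebrafish method, which you'll need to pilot, is 0.5 mg/mL pronase until the first chorions collapse, three washes, and agarose-coated dishes. Give each half 10 μM drug or water. If removal makes drug-induced dorsalization more frequent or severe, run your series on dechorionated embryos.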